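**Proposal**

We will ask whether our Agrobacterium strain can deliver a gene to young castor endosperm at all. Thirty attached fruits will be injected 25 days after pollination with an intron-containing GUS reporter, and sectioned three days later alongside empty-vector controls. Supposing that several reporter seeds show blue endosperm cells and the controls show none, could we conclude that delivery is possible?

**Review**

Staining by the bacteria themselves is the obvious worry, but they cannot splice out the intron.

The plan does involve puncturing very immature tissue, which can later die, possibly because it is still dividing. That spoils experiments needing long survival or a representative set of survivors. For oil measurements, castor is injected at about 40 days, with 50–60% losses, because injection at 20–30 days leaves almost nothing 20 days later.

Your seeds may well be on their way to aborting, and some may be lost before sectioning. But you ask only whether delivery can happen. A plant cell that has made the reporter received the gene, whatever its seed's fate would have been, and missing seeds cannot undo that. The conclusion would stand. Inject at 25 days and stain as proposed.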